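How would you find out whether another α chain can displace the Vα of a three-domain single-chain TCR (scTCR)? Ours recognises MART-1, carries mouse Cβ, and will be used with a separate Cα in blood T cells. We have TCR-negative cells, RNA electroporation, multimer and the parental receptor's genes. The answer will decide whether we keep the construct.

Start with who would be missing from your test cells. A side reaction measured without the reactions that normally outcompete it comes out too large. Here, β chains normally soak up α while Cα engages the scTCR. Omit them and nearly any α will rescue surface expression, condemning a construct that might behave well.

Make displacement visible first. Introduce a CDR3α point mutation, and check that the mutant with Cα is expressed but multimer-negative. If intact parental α restores binding, it must have contributed its Vα. An unmutated scTCR could bind just by borrowing that chain's constant domain.

Then challenge the restored binding with Cα and full-length β, separately and together. Choose a nonparental β from another Vβ family, or you may rebuild the original receptor. Base your decision on what survives, confirmed in primary T cells against mutant plus Cα, and include controls with parental α but no scTCR, since some MART-1 α chains bind multimer when paired with unrelated β chains.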